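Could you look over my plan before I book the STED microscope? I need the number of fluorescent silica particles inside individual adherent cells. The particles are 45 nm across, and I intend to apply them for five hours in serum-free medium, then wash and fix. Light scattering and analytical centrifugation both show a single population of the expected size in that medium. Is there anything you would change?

Yes, expose the cells in medium containing 10% fetal bovine serum. Your sizing tests cannot see cell surfaces, where silica without serum can gather into micrometre-sized clumps. Those clumps saturate the detector and resist segmentation, while dimming the laser loses single particles.

Dilute the stock freshly into complete medium at about 9 × 10¹⁰ particles/mL, and image one exposed coverslip first. Proceed if the cells show separate spots, and reduce the dose if large clumps remain. Describe your counts as uptake in the presence of serum.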